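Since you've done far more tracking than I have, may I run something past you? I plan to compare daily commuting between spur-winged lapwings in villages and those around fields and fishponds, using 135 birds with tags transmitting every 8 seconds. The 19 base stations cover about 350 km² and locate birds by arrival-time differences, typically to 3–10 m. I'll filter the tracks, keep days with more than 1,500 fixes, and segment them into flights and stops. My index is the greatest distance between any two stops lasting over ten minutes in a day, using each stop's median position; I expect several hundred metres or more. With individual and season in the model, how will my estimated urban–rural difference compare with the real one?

Your signal has to get past buildings, so I'd first consider interference and reflections in villages. They could worsen individual fixes, and a maximum is sensitive to outliers. However, a ten-minute stop contains up to 75 fixes, and filtering followed by a median removes most scatter. Even a persistent offset of roughly 20–30 m is small against several hundred metres. You would need sustained false positions hundreds of metres away, which is unlikely with that many receivers.

The day filter also does more than remove poor data: 1,500 fixes is only about 14% of a full day, so it admits partial days, and a missed distant stop shortens your index. To distort the comparison, gaps would have to hide whole destinations repeatedly, and more in one habitat. Scattered dropouts won't do that, and your array is far wider than the expected commutes. Rerunning on well-covered days is an easy check.

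I'd expect your estimated urban–rural difference to be close to the real one in both direction and size, with positional error contributing metres to perhaps a few tens of metres. Describe it as a difference in the daily span between stopping places, since that is what the index measures.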